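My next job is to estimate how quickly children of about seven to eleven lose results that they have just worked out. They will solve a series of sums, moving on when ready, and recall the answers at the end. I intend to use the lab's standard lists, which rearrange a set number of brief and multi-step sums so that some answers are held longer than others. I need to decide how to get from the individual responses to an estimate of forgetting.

I have to give each sum two roles in the analysis. It delays the earlier answers, and it produces an answer of its own. Children this age recall that answer worse when the sum is long, even though its retention interval only begins afterwards.

Simply plotting recall against later work would mix these effects. With a set number of long sums, more of them coming later means that the present sum is more likely to be short. Easier answers get longer delays, and if the effects add, I could underestimate forgetting. Counterbalancing positions won't remove that link.

First, I'll score recall against each child's own answers, and code every response for position, own sum length and number of later long sums.

Second, I'll tabulate the share of long-sum answers in each delay condition, position by position. Where the shares match, I can compare directly. Where they differ, I must match or adjust.

Third, I'll estimate the cost itself by comparing long-sum and short-sum answers with the same position and later sums. The final position is easiest, as nothing follows it, though these lists make the earlier sums differ too. Finding no gap there wouldn't clear the other positions.

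Fourth comes the step that matters most. I'll model recall from position, own length and later long sums together, allowing for differences between children. The coefficient for later long sums will be my forgetting estimate. If it shrinks when I refit without own length, that suggests masking in the simpler analysis.

If I get to write new lists, I'll draw each length independently and let the number of long sums vary. Dropping own length should then make little difference, so I'd still measure the cost directly.

For the standard lists, I'll report the adjusted forgetting estimate with the own-length cost beside it.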